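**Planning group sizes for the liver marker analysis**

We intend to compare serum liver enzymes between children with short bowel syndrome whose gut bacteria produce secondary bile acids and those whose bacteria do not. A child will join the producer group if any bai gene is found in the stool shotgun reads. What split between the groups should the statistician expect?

Expect that rule to put almost everyone in the producer group. In this population, baiA, baiB, baiCD, baiF and baiH are detected even with almost no product, so the liver comparison would rest on mislabeled children.

1. Tabulate the genes individually, because a combined call hides which ones discriminate.
2. Search at 80% identity only with varied references, including Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. Narrow sets miss carriers, while looser thresholds can admit baiE-like genes outside complete operons.
3. Compare each gene with fecal bile acids in a subset. Include non-producers, since they reveal false positives.
4. If the five genes appear regardless of production, try grouping by baiE, which in these children is found only in stools rich in secondary bile acids.
5. Record baiG and baiI as optional support, because carriers differ in gene content.
6. Confirm that the grouping follows the chemistry, since every later estimate depends on it. Then send the statistician those group sizes.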